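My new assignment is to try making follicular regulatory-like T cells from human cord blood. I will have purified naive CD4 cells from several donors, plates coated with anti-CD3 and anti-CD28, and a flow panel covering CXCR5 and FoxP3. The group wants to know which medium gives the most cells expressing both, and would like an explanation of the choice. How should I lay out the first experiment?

The best starting point comes from mice. There, TGF-β with anti-IFN-γ and anti-IL-4 makes roughly 40% of naive cells double-positive. The tempting extras backfire: IL-2 suppresses CXCR5, and IL-6 plus IL-21 strips out almost all FoxP3. This isn't established for human cells, so I will treat it as something to check.

First I will coat flat-bottom 96-well plates with human-reactive anti-CD3 and anti-CD28, each at 2 µg/mL, and seed 4×10⁴ cells in 200 µL. At seeding I will add 5 ng/mL TGF-β and both blockers, initially at 10 µg/mL each, with no further cytokine. Mouse cells that wait a day for TGF-β gain FoxP3 but barely any CXCR5.

Each donor gets replicates of five conditions: that base recipe, the base without TGF-β, and the base plus either 40 ng/mL IL-2, 10 µg/mL anti-IL-2, or our usual IL-6 and IL-21.

On day 3.5 I will stain CXCR5 and intracellular FoxP3 and gate against the wells lacking TGF-β. An earlier look could miss emerging cells or count the short-lived double-positives seen with IL-6 and IL-21. Any replated cells will stay in TGF-β, as mouse CXCR5 drops markedly without it.

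Why should so little suffice? In mice, early TGF-β drives both markers, and the cells' own IL-2 supports FoxP3 without extinguishing CXCR5. TGF-β might raise CXCR5 directly, or partly by damping IL-2 signalling. That is unsettled, and neither answer changes my recipe. Nor does it justify routinely blocking IL-2, which lowers FoxP3 overall with no established gain in double-positives.

My counts will rank the media, but won't reveal the mechanism or show that the cells suppress. If nothing beats the control without TGF-β, I will check that cytokine's timing and activity before continuing. Otherwise I will keep the base recipe, admitting an addition only if it reproducibly improves yield.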